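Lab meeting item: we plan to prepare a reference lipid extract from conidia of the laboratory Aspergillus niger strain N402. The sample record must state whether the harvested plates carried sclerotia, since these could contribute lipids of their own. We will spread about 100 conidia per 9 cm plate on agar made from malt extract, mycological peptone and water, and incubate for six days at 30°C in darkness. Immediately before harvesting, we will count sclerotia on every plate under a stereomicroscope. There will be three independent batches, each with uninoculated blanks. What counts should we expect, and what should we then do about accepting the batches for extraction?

I need to know first whether this strain has any reason to make sclerotia here. Some A. niger isolates produce them on particular media, and certain mutants do so readily, but as I recall N402 does not under routine culture. Darkness can favour sclerotia in aspergilli, though it is unlikely to be enough in a reluctant strain. Malt extract and peptone at 30°C is an ordinary recipe for heavy conidiation.

Could the plating density change that? A 9 cm plate has about 60 square centimetres of agar, so 100 conidia give colonies roughly 8 mm apart. Growing a few millimetres a day, they should meet within two or three days and leave a black, sporulating lawn by day six. I see nothing in that likely to induce sclerotia. They might conceivably appear on much older plates, but the record concerns only the day of harvest, which is when I am counting.

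I also wonder whether a zero could be false. Sclerotia are firm, pale bodies of roughly half a millimetre to a millimetre or more, readily resolved under a stereomicroscope and distinct from dark conidial heads. A tiny initial could hide beneath the lawn, but a body 0.1 mm across occupies about 0.0005 cubic millimetres. A billion conidia, a plausible order for one plate, occupy some 30 cubic millimetres. Even a hundred missed initials would be under 0.2% of that, and most would stay in the mycelium during harvesting.

Sampling is no concern because every plate is inspected. The blanks cover contamination of the medium and particles that might be mistaken for fungal structures, while three batches cover preparation differences.

I expect zero sclerotia on every inoculated plate and no growth on the blanks. The risk of a meaningful sclerotial lipid contribution is very small, so I would do the planned count, record “no sclerotia observed” when it bears this out, and accept all three batches for extraction as usual.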